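Two results count for little more than one if a single weakness could explain both. An engineered mouse can pass a Southern blot and a sequencing check while retaining an unwanted normal duplicate of the targeted gene. Its untouched chromosome provides normal sequence in either test, concealing the extra copy from both.

In fruit flies, silencing a gene and cutting it in body cells can each leave adults unable to move, although flies inheriting no functional copy are fine. Both experiments score sickness, which has many causes, so two unrelated artifacts may be passing for one discovery.

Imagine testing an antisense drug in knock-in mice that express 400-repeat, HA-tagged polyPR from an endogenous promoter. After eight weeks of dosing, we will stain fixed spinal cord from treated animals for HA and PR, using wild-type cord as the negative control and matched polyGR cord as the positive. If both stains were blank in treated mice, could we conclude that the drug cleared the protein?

Ask whether one circumstance could blank both stains without any help from the drug, since their agreement would then be guaranteed. Poor epitope availability in fixed tissue could do it. Like the untouched chromosome, it would hide the same thing from both tests, and like fly sickness, an empty image has several explanations. We might credit an inactive drug with complete clearance.

In fact, long polyPR from an endogenous promoter can be unstainable with both antibodies in untreated mice, even when polyGR stains strongly. Why is unresolved, but our claim would fail.

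Add vehicle-treated polyPR mice and collect unfixed cord from both groups. Measure the knock-in transcript by quantitative RT-PCR across the shared upstream junction and tag. Prepare denatured lysates in RIPA with 2% SDS for a polyPR sandwich immunoassay. Claim a reduction only if vehicle samples exceed wild-type background and treatment lowers that signal.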